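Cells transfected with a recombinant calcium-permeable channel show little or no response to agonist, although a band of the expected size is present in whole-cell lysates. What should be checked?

Check first whether the channel reaches the plasma membrane. A band in whole-cell lysate shows that the protein is made, but overexpressed channels often remain in the ER. Surface biotinylation, with an intracellular protein as a negative control, is the most direct test. If surface expression is poor, try less DNA, 24 hours at 28 to 30 °C, or coexpression of any required subunit or chaperone.

Next, examine the construct. Sequence the whole coding region and confirm the species and splice variant, since an inactive mutant can run at the correct size. Tags can disrupt trafficking or gating, so compare with an untagged version.

Then test the assay. Use fresh agonist over a full concentration range, with about 2 mM extracellular calcium, and apply it rapidly while recording so that a desensitizing response is not missed. Finish with 1 to 5 µM ionomycin to confirm that the indicator responds. Check that the medium and buffer contain nothing that blocks or desensitizes the channel, and that any coagonist is present.

Also establish which cells you are measuring. A few strongly expressing cells can give a good band but little population signal, so include a fluorescent marker and analyze positive cells individually. High resting calcium or rounded cells suggests constitutive activity and toxicity. In that case, record earlier, use inducible expression, or culture with a reversible blocker and wash it out before testing.

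The quickest first experiment is to image your construct, an untagged version, empty vector and a known working channel side by side. Failure of the positive control points to the assay or transfection, while rescue by the untagged version implicates the tag. If both versions are silent despite reaching the surface, use whole-cell patch clamp to detect small or brief currents, then try another host cell line.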